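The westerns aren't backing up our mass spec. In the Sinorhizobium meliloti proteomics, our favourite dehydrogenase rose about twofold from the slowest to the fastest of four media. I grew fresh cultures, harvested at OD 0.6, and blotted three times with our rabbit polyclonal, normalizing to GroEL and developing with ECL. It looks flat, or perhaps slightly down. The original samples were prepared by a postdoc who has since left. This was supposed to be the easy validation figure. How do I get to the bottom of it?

My first suspect is the western, since twofold is easily lost with ECL and GroEL is a poor reference here. It is abundant enough to saturate and can itself change with growth rate, cancelling a real rise. I'd work in this order:

1. Look up GroEL in the proteomics, minding the several S. meliloti paralogues. Divide your dehydrogenase by it in each medium. If that ratio is flat, the two methods already agree and you need a different normalization.

2. Check the mass spec evidence while you're there. You want several unique peptides rising together across replicates. A change resting on one peptide, shared peptides or imputed values may not be real. Confirm that ribosomal proteins rise with growth, as a check on sample labels.

3. Redo the blot quantitatively. Run a twofold dilution series from about 20 down to 1 microgram of lysate, choose a load in the linear range, and normalize to a total protein stain. Use fluorescence or a digital imager, with at least three independent cultures. Include the fast sample at half load, which should match the slow sample at full load if the change is twofold.

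4. Verify the band with a deletion or insertion mutant. A polyclonal may also recognize a related dehydrogenase of similar size, masking the change. If so, preadsorb it against mutant lysate.

5. Compare the cultures. Ask the postdoc for the strain stock, recipes, harvest OD and lysis method, and measure your doubling times. OD 0.6 may be exponential in one medium and already slowing in another. If any original lysate survives, blot it beside yours, since a rise in only the old samples points to culture or preparation differences.

If it remains unresolved, run targeted mass spec (PRM) on three or so unique peptides from fresh cultures. That makes a stronger validation figure anyway, and if it is also flat, I'd drop the twofold claim.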